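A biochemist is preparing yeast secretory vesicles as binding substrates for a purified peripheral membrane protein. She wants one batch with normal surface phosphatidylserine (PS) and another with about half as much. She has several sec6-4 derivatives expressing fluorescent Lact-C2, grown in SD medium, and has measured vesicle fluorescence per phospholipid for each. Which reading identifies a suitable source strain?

Most people would look for half the parent's fluorescence. To see why that fails, consider what makes up a reading.

Let x be exposed PS relative to the parent. PS-bound probe contributes kx, while a background B is present even without PS. Thus F = B + kx, and the parent gives P = B + k. The ratio F/P approaches B/P, rather than zero, as PS disappears.

Vesicles from cho1Δ cells contain no PS and so reveal B. Subtracting it from both readings and dividing removes k:

x = (F − B) / (P − B).

Half exposure therefore lies at F = (P + B) / 2. In SD, B can approach two-thirds of P, putting her target near 83% of the parent's reading.

That proportion rests on limited evidence and tends to be lower in rich medium. She should measure B from probe-expressing sec6-4 cho1Δ cells grown alongside her candidates, all in SD with 1 mM ethanolamine. Independent preparations will show the uncertainty, which subtraction enlarges. The model's constant B and linear response are unproven, so her chosen level is approximate.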